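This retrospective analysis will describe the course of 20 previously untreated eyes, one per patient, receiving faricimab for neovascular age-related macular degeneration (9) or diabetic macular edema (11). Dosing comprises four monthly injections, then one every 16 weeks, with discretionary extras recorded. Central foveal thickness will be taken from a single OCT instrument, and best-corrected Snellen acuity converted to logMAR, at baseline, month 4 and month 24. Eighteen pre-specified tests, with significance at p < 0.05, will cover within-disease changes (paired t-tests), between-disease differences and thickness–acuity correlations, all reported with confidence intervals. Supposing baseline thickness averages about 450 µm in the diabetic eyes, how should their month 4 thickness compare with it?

Your comparison uses the same eyes and instrument, so a fixed measurement offset cancels. What may not cancel is error that depends on the edema: swollen retinas are harder to segment, and fixation can improve with treatment, shifting the measured centre. With scans checked for centring and boundaries, I would expect perhaps tens of micrometres from this, against a likely change well over 100 µm.

The visits also differ because baseline is when the eyes looked bad enough to treat. Some regression to the mean is therefore possible, but untreated diabetic edema seldom resolves that much in four months. It limits how exactly you can attribute the fall to faricimab without threatening its direction.

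Eighteen tests would give roughly a 60% chance of at least one false positive if they were independent and every null were true. That matters for a borderline correlation or between-disease difference. Here, though, a fall of 150 µm with a standard deviation of 110 µm, as a rough illustration, gives t of about 4.5 in 11 eyes and p near 0.001, which would pass even a Bonferroni threshold of 0.0028.

You should find month 4 thickness clearly lower, at roughly 270–320 µm, a fall of about 130–180 µm. That visit comes about a month after the fourth loading injection, when suppression of leakage should be strong and the 16-week interval has not yet been tested. A few eyes may retain fluid, but the paired comparison should be significant.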